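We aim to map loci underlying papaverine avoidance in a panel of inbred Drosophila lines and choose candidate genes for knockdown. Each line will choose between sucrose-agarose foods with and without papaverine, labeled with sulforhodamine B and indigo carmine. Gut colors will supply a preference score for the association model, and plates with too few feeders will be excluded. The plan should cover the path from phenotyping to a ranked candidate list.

Fix the dye assignment before phenotyping any line: papaverine food receives 0.5 mg/mL sulforhodamine B, and plain sucrose receives 0.25 mg/mL indigo carmine. Colors will not be counterbalanced, because the blue appears to become harder to detect over time when its food contains papaverine.

Were that blue lost, flies eating both foods would be classed as plain feeders, and flies eating only papaverine as nonfeeders. Accepting lines could then look avoidant or fall to the feeder exclusion, distorting the phenotype on which every association rests. Averaging over both dye arrangements would dilute this error without removing it.

For each plate, calculate avoidance as (blue − red)/(blue + red + mixed), and average the plates within each line. Because dye and food are confounded, inherited dye preference could contribute to this score. Each line will therefore also be tested on red sucrose against blue sucrose, scored by the same formula. We will map both traits, rank loci by association with avoidance, and show each locus's dye-preference association alongside when selecting genes for knockdown.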